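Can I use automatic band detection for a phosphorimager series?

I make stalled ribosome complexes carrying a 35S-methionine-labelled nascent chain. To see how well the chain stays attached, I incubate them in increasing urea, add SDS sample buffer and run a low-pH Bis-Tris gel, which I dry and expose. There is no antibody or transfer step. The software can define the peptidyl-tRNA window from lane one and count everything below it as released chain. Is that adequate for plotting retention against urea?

Assign the bands before you let the software count them. Peptidyl-tRNA that has been incubated at intermediate urea concentrations can run below its no-urea position despite the SDS. That happens in the gel, so changing the detector should not remove it. Your rule could score a lowered but still attached chain as released.

After the urea incubation, take a portion from every tube, digest it with RNase A and load it beside the untreated portion. The digests should give a level row, which marks the true free-chain position. A dip seen only before digestion depends on the tRNA, and does not show that the protein has been cut, released or unfolded. If the digests are uneven, suspect incomplete digestion, proteolysis or a distorted gel.

Now draw windows lane by lane and calculate attached/(attached + free) from the untreated samples. The effect was described with western blots of one protein system, so establish its size and range on your own gels. Also remember that an attached tRNA does not prove the ribosome is intact, particularly above about 3 M urea.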